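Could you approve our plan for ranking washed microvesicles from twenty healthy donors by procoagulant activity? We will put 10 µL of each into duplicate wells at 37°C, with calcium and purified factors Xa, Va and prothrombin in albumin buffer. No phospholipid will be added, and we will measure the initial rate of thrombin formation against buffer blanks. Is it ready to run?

Yes, though faint samples driving an enzyme reaction unassisted do make me ask what opposes them. When the medium carries its own inhibitor, a feeble stimulus can take so long to prevail that the measurement ends first.

That happens when washed vesicles are the sole trigger in plasma. Tissue factor pathway inhibitor restrains them, leaving unfinished, poorly repeatable curves. The cure there is to block it with antibodies, in plasma from low-contact-activation tubes so that blanks stay flat.

Your wells, however, contain purified factors in buffer. There is no plasma to supply that inhibitor, and an initial rate needs no completed curve. You need neither the antibody nor special tubes. Run the duplicates as planned, subtract the blank rate and rank the donors.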